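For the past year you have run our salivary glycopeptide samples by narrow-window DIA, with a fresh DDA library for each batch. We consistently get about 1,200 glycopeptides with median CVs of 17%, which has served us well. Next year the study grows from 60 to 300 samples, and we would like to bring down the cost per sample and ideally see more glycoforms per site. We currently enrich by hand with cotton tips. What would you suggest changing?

I'd replace the per-batch libraries with one deep, reusable library, which should save instrument time and may add glycoforms.

1. First, we'd check that the glycoforms already identified reach our libraries. FragPipe 22.0's default glyco-N-DIA workflow drops glycans without UniMod identifiers, however many runs we add. If affected, we'd test another library builder.
2. We would build the library from 8 to 12 high-pH fractions of a representative pool plus your existing DDA data, aligning batches with retention time standards.
3. Move enrichment to 96-well HILIC plates to cut labour. Test mixed-mode anion exchange alongside, as it may recover more sialylated forms.
4. Keep the DIA method, randomise groups across plates, and include a pooled QC every ten samples. Aliquot enough now for the whole study.

Searching the DIA files directly in Byonic may also add glycoforms, though quantifying them would need validation.

Before switching, let's compare ten existing samples both ways, looking for more glycoforms per site with CVs near 17%. If plates shift the profiles and you need to combine old and new results, keep cotton and use a multichannel pipette.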